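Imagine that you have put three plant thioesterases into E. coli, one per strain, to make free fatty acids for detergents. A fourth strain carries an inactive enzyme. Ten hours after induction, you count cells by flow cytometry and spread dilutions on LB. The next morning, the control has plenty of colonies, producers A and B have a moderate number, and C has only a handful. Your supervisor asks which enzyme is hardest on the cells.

Most of you want to answer C. But what have you counted? You have counted cells that survived and also got going soon enough to be seen by breakfast. Fatty acid producers can keep putting up new colonies for about five days, and changing just the thioesterase can change the delay. C could be your best survivor. It could also be both slow and mostly dead, and this morning's plates cannot tell you which.

So keep every dilution. Mark the colonies, move the plates to room temperature, protect them from drying, and come back daily. Keep blank plates beside them to reveal contamination. Here is the rule to write down: you finish when every strain has plateaued, meaning two successive days with no newcomers. Budget at least five days, but the evidence for that number is slim, so check it for each construct.

Now take plates holding about 30–300 colonies. Divide the final count by the volume plated times the dilution fraction, then by total cells per milliliter. Give your supervisor that culturable fraction, and list the waiting time as a separate result.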